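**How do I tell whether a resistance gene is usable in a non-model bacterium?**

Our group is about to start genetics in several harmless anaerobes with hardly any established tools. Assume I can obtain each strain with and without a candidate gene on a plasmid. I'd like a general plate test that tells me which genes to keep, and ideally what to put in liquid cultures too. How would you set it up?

Most people would take the antibiotic the gene is named after, try the customary dose or a few threefold dilutions, and drop the gene if nothing separates the strains. That can throw away a usable marker. In *Eubacterium limosum*, ampR can fail on ampicillin agar, but carbenicillin selects at about 15–25 µg/ml. This is far below the usual 50–100 µg/ml and fits between two threefold steps.

Those figures apply to ATCC 8486 with strongly expressed, plasmid-borne ampR, on anoxic reinforced clostridial agar at 37°C. Find your own as follows.

1. Choose the obvious drug and a close relative, such as ampicillin and carbenicillin.
2. Make a finely spaced series of each. For that pair, use 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml.
3. Place 5 µl spots of marked and unmarked culture on opposite halves of every plate.
4. Identify the smallest dose that abolishes unmarked growth and the largest that permits marked growth.
5. Pick a dose within those bounds and plate matched dilutions of marked and empty-vector cells. Only the marked cells should form colonies.
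6. Select fresh transformants next to a no-DNA control, and confirm the plasmid by PCR.

Treat liquid culture as its own test. In *E. limosum* broth, ampR can protect against up to about 5 µg/ml ampicillin. Would a plate result predict broth behaviour in your organisms? My guess is that it would be only a rough guide, so require marked growth and an inhibited unmarked control in the actual broth.

If both drugs fail, move to another gene, even one against the same antibiotic. With an identical promoter, tet(M) protects *E. limosum* on tetracycline agar, while tet(L) and tet(W) do not.

Keep any gene that selects cleanly on its first drug, and give the others a closely spaced trial on a related drug before dropping them.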